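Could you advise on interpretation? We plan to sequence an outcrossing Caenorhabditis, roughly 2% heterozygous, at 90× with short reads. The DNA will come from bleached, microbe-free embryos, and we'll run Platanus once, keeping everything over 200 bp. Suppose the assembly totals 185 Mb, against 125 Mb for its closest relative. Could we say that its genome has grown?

Bacterial DNA is the usual suspect for extra length, but microbe-free embryos dispose of that. My concern is that you are measuring size with a program that must merge two differing versions of everything. Where merging fails, one thing gets counted repeatedly. In an assembly, alleles probably come out as separate contigs, with neighbouring variants multiplying the alternatives.

Your worms are heterozygous enough for this, and the error runs upward, so the whole 60 Mb could appear without any evolutionary gain.

A short-read assembly of such a genome can shatter after one small parameter change, growing by about half through redundant scraps even as real sequence goes missing. Before claiming growth, estimate haploid size and heterozygosity from the raw reads' k-mer spectrum. Assemble at several settings, including adjacent k-mer steps, and distrust any run that shrinks sharply when the cutoff rises from 200 bp to 1 kb. Then map the reads back, remove duplicates, call variants, and divide SNPs by length. Excess length with low depth and low heterozygosity indicates expansion, since reads settle on their own allele. Report a larger genome only if a contiguous assembly and the k-mer estimates both support it.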